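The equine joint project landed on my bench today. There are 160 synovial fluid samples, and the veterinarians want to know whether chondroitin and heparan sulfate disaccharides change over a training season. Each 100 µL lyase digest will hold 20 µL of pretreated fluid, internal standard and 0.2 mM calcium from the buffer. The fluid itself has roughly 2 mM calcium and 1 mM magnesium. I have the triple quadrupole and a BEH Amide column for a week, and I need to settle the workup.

What matters most is that the isomers are still separated on Friday. I could stop the enzymes with heat alone, but neither heating nor ultrafiltration removes dissolved calcium. BEH Amide is said to lose resolution quickly with such digests unless they contain EDTA. One isomer spreading into another could look like a training effect, so I will add EDTA for the column's sake.

First I need to know whether 2.5 mM is an excess. Total calcium is the buffer contribution plus specimen calcium times its volume fraction, or 0.2 + 2 × 20/100 = 0.6 mM. Magnesium adds 0.2 mM, leaving me about a threefold margin.

My sequence for every well, including blanks and calibrators, will be this:

1. I let the digestion finish while the enzymes still have their calcium.
2. I add 100 × 2.5 / (50 − 2.5) = 5.3 µL of 50 mM EDTA.
3. I seal the plate, give it 10 minutes at 95 °C, and spin for 5 minutes at 3,400 × g.
4. I spin the supernatant through 30 kDa regenerated cellulose at the same settings. Polyethersulfone and polypropylene filter plates can bleed PEG-like polymers, so I won't substitute them.
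5. I mix equal volumes of filtrate and acetonitrile in glass inserts, which leaves 1.25 mM EDTA.

Before using real samples, I will scan water and acetonitrile filter rinses for a 44 Da ladder and condition the column with processed pool until separation holds steady. That pool will recur all week so I can chart retention, width and resolution.

The protection is only anecdotally supported, calcium is the presumed culprit, and the dose is not optimized. Synovial fluid also needs its own validation. I will compare responses with and without EDTA on our spare column. If suppression is substantial, I can divert EDTA's elution window to waste or lower the dose while staying in excess.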